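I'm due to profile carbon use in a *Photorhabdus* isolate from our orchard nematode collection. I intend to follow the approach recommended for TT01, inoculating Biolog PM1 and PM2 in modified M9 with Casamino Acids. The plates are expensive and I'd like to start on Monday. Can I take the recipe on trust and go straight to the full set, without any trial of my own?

It's the right starting point, but I need a pilot. TT01 and *P. asymbiotica* ATCC43949 respire poorly in standard IF-0a, don't use inorganic nitrogen in these assays, and respire on many carbon sources in supplemented M9. My isolate may differ. The supplement also needs checking, since it's given both as 0.05% w/v Casamino Acids and as 0.5% casein.

I'll make the base exactly: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8, with 1× Dye A. On a plain microplate, it goes beside IF-0a with equal dye, cell density, 0.05% Casamino Acids and 20 mM mannose, for 48 hours at 28°C. Each fluid gets mannose-free blanks, since the supplement supplies carbon too.

If only M9 colors above its blank, the base matters, through an inhibitor, salts or buffering. If both do equally well, supplemented IF-0a works for mannose at least. If neither does, I'll check inoculum, viability and mannose use. Monday goes to the pilot, and I'll open the PM plates once I have clear color above the blank.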